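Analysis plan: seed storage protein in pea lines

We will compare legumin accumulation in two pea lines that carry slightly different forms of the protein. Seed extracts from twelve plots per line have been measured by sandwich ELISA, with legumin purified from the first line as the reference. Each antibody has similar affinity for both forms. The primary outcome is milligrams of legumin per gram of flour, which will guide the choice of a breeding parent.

Each line will be quantified against its own purified legumin, with stock concentration established independently by amino acid analysis. Similar affinities do not guarantee similar detection after capture, so a common reference could create a severalfold difference despite linear dilutions. Both standards will be titrated on one plate in legumin-depleted extract. For the second form, we will compute r as its apparent concentration on the first form's curve divided by its known concentration. Existing readings will be divided by r only if it is constant across dilutions, and otherwise repeated. Parent selection will await these values.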